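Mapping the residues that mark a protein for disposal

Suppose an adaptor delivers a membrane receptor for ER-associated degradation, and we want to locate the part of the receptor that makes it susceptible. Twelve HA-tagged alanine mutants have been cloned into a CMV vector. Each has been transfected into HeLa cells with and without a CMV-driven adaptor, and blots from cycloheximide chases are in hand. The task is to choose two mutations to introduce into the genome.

First move the receptor to a weaker promoter, such as SFFV U3. CMV can produce so much substrate that most survives despite binding its adaptor, so susceptible mutants look resistant. The cell's own ubiquitination and extraction factors probably saturate, and extra adaptor cannot replace them. Evidence for this is narrow, so test it by titrating wild-type receptor downward, holding adaptor and total DNA fixed. Choose a quantifiable dose where the fraction remaining has stopped falling. Only then adjust the adaptor, which can stay under CMV, and rank the mutants at comparable expression.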